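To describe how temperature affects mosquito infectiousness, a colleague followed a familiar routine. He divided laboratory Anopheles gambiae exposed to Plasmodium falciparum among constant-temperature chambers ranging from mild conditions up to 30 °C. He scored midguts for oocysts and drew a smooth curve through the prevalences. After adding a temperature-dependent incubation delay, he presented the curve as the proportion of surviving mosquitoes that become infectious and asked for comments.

An infection that has formed oocysts can still be lost to heat. At moderate temperatures almost every oocyst-positive mosquito later has sporozoites in its glands, but this share drops sharply beyond 28 °C. His curve therefore holds in the mild chambers and may be around seven times too high in the hottest. The incubation delay cannot repair this, because it changes when prevalence levels off without changing its final height.

He should write p(t) = O × C × F(t), where O is oocyst prevalence, C is the probability of progressing from oocysts to gland sporozoites, and F(t) is the fraction of successful infections mature by day t. Each term needs its own relationship with temperature.

To obtain C, he should dissect glands daily until prevalence stops rising, then divide that plateau by O. If no mosquitoes remain, he can borrow C for the same pairing and temperature, keeping both uncertainties. Early losses are not counted twice, since C applies only to mosquitoes that already have oocysts. The 30 °C value is poorly replicated, so direct measurement is preferable.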